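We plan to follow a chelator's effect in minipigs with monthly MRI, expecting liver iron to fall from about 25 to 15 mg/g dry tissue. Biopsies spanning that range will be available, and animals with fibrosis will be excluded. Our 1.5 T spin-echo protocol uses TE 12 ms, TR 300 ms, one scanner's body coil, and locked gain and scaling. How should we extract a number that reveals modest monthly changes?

Fibrosis would be most people's concern in reading liver signal, but you are excluding it. Think instead about what you express the signal relative to, because a relative value moves whenever its yardstick does. Tendon researchers meet this when a glycating treatment shortens collagen's starting spacing. The fibrils then seem to stretch much further, even if they finish at the same spacing as controls.

Your conventional yardstick would be paraspinal muscle. Its likely contribution is erratic, unlike collagen's consistent shift, so it could conceal one month's improvement and suggest a rebound in the next. With your settings locked, it offers little in return.

At short TR and below about 34 mg/g, dividing by muscle tends to add more scatter than it cancels, so start with liver alone. Measure the mean, S, in about 10 × 10 mm of homogeneous liver on a central slice. Fit ln(biopsy iron) = a + b × S with animal as a random effect, and convert each monthly reading using exp(a + b × S). The supporting evidence is small, so compare errors against the ratio with whole animals held out. Scan a phantom at every visit, since the liver-only calibration holds only while the scanner stays steady.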